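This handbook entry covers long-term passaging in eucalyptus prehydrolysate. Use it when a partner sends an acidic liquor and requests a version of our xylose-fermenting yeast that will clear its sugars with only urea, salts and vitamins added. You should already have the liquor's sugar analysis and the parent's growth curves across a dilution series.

1. Add 10 g/L yeast extract to most lines, keeping the others on the partner's recipe. Lean medium alone can yield tolerant cells that quit before using xylose.
2. Reseed at OD600 0.1 or lower, because denser starts endure inhibitors without adapting.
3. Measure xylose at each plateau, because enrichment is not proven for every liquor and yours may not need it.
4. Screen isolates from all lines in strong liquor with the partner's recipe, since only some extract-grown lines perform there. Prefer low residual xylose and high biomass, as quick starters may leave sugar behind.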